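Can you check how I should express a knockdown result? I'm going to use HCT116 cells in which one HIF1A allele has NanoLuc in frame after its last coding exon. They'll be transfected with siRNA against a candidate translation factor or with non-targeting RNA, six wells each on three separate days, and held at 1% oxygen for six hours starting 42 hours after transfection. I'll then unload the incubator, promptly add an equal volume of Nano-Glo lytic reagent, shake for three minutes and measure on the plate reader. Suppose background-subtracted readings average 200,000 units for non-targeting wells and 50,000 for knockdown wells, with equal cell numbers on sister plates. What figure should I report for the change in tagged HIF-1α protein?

Let's start with 50,000 divided by 200,000, which is 0.25. With equal cell numbers and one luciferase per tagged protein, that ratio gives us relative abundance, provided handling and detection treat both groups alike.

First we set the clocks side by side. Once oxygen returns, HIF-1α has a half-life of roughly five minutes, so a minute in air could cost up to about 13%, and probably less because the medium takes time to reoxygenate. Detergent lysis then disperses and greatly dilutes the degradation machinery, so the three-minute shake is not three more minutes of normal turnover. A shared fractional loss cancels in our ratio. To create a fourfold difference, the knockdown wells would need roughly ten minutes more exposure than the controls, which prompt addition rules out.

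Next we ask whether the light reaction runs short of anything. As a rough estimate, 20,000 cells with 10,000 tagged molecules each give us a few picomolar enzyme in 100–200 µL. Furimazine is present at micromolar levels, and even ten turnovers per second would use only nanomolar amounts in three minutes. NanoLuc also needs oxygen, but an equal volume of air-equilibrated reagent supplies roughly 100 µM after mixing, with shaking adding more. Neither should run out or differ between groups, and 200,000 units is ordinarily within a reader's linear range.

So we report about a 75% reduction in tagged HIF-1α, or 25% of the non-targeting control, after six hours at 1% oxygen and 48 hours after transfection. We calculate the ratio within each day and give the mean and spread across the three days. That describes the amount of tagged protein, and attributing the fall specifically to reduced translation would take a separate measurement.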